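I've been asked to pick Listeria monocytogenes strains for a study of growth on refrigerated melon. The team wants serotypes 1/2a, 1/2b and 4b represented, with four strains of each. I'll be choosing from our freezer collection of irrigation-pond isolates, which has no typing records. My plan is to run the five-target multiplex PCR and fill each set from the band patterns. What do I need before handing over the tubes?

My 1/2b set needs more than bands. ST782 strains, which are 4b, and some 1/2a strains give that same profile because their markers no longer match their antigens. Rerunning the PCR, even in silico, would repeat the mistake. Such strains occur in US surface water, though their share of 1/2b profiles isn't established. I'll accept candidates independently placed in an established 1/2b clone such as ST5. The others I'll confirm by core-genome multilocus sequence typing against references of known serotype, or with both O and H antisera, before releasing any as 1/2b.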